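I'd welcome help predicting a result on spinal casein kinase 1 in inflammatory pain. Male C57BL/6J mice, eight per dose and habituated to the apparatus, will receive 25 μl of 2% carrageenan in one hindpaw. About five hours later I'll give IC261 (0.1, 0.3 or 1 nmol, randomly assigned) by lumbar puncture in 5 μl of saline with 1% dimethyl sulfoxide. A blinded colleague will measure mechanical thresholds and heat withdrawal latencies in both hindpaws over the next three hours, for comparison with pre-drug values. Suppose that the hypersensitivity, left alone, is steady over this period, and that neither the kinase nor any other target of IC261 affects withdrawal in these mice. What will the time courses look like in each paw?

I'll follow the 5 μl from the syringe, since a comparison with pre-drug values picks up everything the injection does. The IC261 spreads through the lumbar spinal fluid, enters the cord and roots, and eventually clears into blood. Some may stick to the syringe or leak back along the needle track, but none of its targets affects withdrawal here, so its fate cannot change the readings.

That leaves the solvent, which can alter nerve conduction and nociception at sufficient concentration. Here there is only 0.05 μl of dimethyl sulfoxide. It starts at 1% and mixes into roughly 35 to 40 μl of spinal fluid, heading towards 0.1 to 0.2% while also escaping rapidly across membranes. Conduction block generally takes sustained exposure to several percent or more, and so little solvent cannot yield much metabolite. I don't expect it to shift withdrawal appreciably, let alone for three hours. The saline is a routine volume and is soon absorbed.

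Next I consider the puncture and the return to the testing chamber. Restraint, or brief anaesthesia if used, could blunt withdrawal in both paws for some minutes. In habituated mice after a clean injection, that should be small, confined to the earliest readings and unrelated to dose. A vehicle group would identify such a blip, but I wouldn't predict a lasting effect. Finally, the paw supplies the number, and its hypersensitivity is stipulated to be steady, so there is no spontaneous recovery to mistake for drug action.

I expect essentially flat time courses in both paws. The inflamed paw will keep its low mechanical threshold and short heat latency, and the other paw will stay at its higher, near-normal pre-drug values. The 0.1, 0.3 and 1 nmol curves should overlap within ordinary scatter, with the gap between paws preserved for the full three hours.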